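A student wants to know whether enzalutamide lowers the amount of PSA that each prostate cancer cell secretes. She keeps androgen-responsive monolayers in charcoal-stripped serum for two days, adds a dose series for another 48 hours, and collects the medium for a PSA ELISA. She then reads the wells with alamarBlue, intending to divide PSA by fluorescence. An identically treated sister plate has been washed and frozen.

**Question 1. Why could her planned division mislead her?**

Fluorescence depends on both the number of cells and how much dye each one reduces. Under these conditions, enzalutamide can raise the signal while DNA and ATP hold steady or slip a little. Her denominator would be too large, so she would exaggerate the suppression of PSA per cell. Wells containing only drug and dye cannot expose this, because the effect needs cells.

**Question 2. What should she divide by?**

She should assay DNA on the frozen plate. After subtracting blanks, she expresses every readout as a fraction of the stripped-serum vehicle. Relative secretion per cell is then estimated as relative PSA / relative DNA.

**Question 3. How can she tell how far off the original plan would have been?**

At each dose, she calculates R = relative fluorescence / relative DNA. The dye overstates cell number by 100 × (R − 1) percent, and her original answer would equal the DNA-based answer divided by R. Evidence for enzalutamide is limited to one cell line in one laboratory, so she should establish R in her own independent repeats.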